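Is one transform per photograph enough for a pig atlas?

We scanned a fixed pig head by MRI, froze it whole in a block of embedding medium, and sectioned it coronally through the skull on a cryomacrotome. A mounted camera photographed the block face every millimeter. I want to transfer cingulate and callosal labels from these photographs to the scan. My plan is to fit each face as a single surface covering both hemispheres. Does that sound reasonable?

Yes, fit both sides together. Separate hemisphere fits become useful when a loose brain is cut on a board. There the fissure can open or close and the halves can probably slide front to back, leaving one cut at two MRI depths. Your brain was frozen inside its skull and photographed on the block, so the halves had no freedom to slide under the blade.

Use one 3D brain mask, and reduce the photographs to grayscale at the scan's resolution. Modality independent neighborhood descriptors make a suitable matching cost, because they compare local structure across different contrasts. Find the rigid pose, refine it from coarse to fine, and fit a 3D affine transformation. If freezing has left local distortion, add a sparse, smooth warp, finishing with in-plane and depth displacements optimized together.

Before transferring labels, draw the photographed gray-white boundary over the resampled MRI and look at both sides and the midline. Check any warp for folding, and estimate your error from a few landmarks that played no part in fitting.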